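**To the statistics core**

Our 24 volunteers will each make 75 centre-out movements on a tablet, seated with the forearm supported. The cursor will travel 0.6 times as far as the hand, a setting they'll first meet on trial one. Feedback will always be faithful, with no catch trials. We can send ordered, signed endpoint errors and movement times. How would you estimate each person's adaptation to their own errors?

**Reply**

Before choosing a formula, we'd note that the beginning and end of these records come from different behaviours. Analysed together, distinct components lose their separate signatures. Physiologists meet this when a visual neuron sums overlapping inputs, whose individual shapes can't be seen in its response to flickering bars.

Your components are learning the reduced gain and correcting around the target afterwards. The opening undershoots will be large and consistent enough to govern a whole-record regression. You'd get too low a rate, partly reflecting how badly each volunteer first guessed.

We would therefore use steady-state trials only. For each person, we'll fit a bisquare-weighted mean to errors 66–75, then 65–75, and so on back to trial one. We'll keep the span with the narrowest 95% confidence interval, a rule supported mainly by simulations, and inspect it for drift. Within that span we'll robustly regress error change on current error, including an intercept. You'll receive the negated slope, its interval and the trials used.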